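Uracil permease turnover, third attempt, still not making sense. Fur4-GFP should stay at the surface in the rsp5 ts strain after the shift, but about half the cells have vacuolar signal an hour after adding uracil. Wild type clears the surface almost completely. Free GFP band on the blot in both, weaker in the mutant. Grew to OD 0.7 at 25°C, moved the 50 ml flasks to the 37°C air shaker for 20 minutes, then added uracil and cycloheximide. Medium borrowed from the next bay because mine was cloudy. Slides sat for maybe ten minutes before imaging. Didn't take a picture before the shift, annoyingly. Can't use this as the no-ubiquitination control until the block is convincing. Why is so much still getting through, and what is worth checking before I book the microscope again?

Most likely Rsp5 was still partly active when the uracil went in. A 50 ml culture warms slowly in air and may barely reach 37°C in 20 minutes. Use a shaking water bath, or resuspend in prewarmed medium, and allow 30 minutes at temperature before adding uracil and cycloheximide.

Some signal may also predate the shift, because Fur4 turns over at 25°C and GFP persists in the vacuole. Any uracil in the borrowed medium would add to that, so make fresh uracil-free medium, provided the strain is Ura+, and use cells at OD 0.3 to 0.5. Ten minutes on a cool slide could also restart uptake, though it wouldn't explain the blot. Collect into ice-cold 10 mM sodium azide and 10 mM sodium fluoride.

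Before booking the microscope, time the warming of a dummy flask. Then blot both strains before the shift, at uracil addition, and 30 and 60 minutes later. Free GFP that is present from the start and stays flat, with stable full-length protein, means the block works. If it rises as full-length protein falls, the block is leaking.

If it still leaks, retest the frozen stock for death at 37°C. Use unbuffered YEPD, since a sound rsp5-1 strain can grow at 37°C on plates buffered to pH 5. Then consider npi1 or the nonubiquitinatable Fur4 lysine mutant, neither of which needs a shift.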